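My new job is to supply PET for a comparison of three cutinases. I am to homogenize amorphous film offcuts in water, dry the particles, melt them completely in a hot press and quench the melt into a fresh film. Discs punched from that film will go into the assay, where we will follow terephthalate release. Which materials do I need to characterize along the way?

Long wet homogenization shifts amorphous PET from its mobile fraction toward its rigid one, even when crystallinity holds steady. If the enzymes were getting those particles, I would compare their first-heating glass-transition step with that of the offcuts.

Here, though, everything is completely melted first. That erases both the fraction shift and the particle shape, so measuring the intermediate powder would tell me nothing about the discs. I will grind as planned, press and quench, and run our usual calorimetry on the new film alone.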